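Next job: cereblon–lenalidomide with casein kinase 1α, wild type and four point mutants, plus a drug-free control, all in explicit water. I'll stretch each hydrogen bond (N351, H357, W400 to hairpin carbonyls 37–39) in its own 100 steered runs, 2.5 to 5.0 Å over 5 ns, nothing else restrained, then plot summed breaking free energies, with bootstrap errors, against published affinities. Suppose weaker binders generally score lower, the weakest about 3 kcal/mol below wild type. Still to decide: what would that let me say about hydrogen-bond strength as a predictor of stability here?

Each profile gives the cost of opening one contact while the rest of the interface stays bound. Pulling at 0.5 Å/ns is gentle for such a local change, so 100 runs should give usable averages. Measure each cost from the minimum near 2.9 Å, since the bond is compressed at 2.5 Å. If each carries an error of roughly 0.3 kcal/mol, a sum carries about 0.5 and a difference between sums about 0.7. A 3 kcal/mol gap would stand clear of that, although closely spaced mutants might not be ranked. The bootstrap will supply the actual figures.

Is adding the three legitimate? They sit on consecutive hairpin residues, so stretching one may strain its neighbours, and the sum could count some shared cost more than once. That would matter if I were equating it with a binding free energy or converting 3 kcal/mol into a fold change in Kd. Here I only need a comparative score. The displacement is about 2 Å, which local flexing can largely absorb, and the same bonds are pulled the same way in all six systems. Coupling could change the slope, but it would have to differ greatly between variants, and in step with their affinities, to manufacture the trend.

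The affinities were measured independently of my calculations, so agreement is a real test. Six systems make a small series, and I'll show every point with its error alongside the correlation.

The result would let me say that the summed strength of these three hydrogen bonds tracks the stability of the cereblon–CK1α complex and is a useful approximate predictor within this series. Weaker complexes generally have more easily broken bonds, with the weakest scoring about 3 kcal/mol below wild type.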